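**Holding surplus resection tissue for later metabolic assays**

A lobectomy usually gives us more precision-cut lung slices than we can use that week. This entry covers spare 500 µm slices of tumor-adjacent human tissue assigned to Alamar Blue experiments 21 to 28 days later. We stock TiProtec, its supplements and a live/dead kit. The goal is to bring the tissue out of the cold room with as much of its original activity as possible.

1. **Prepare TiProtec with neither deferoxamine nor LK 614.** This is the decisive step. Including these iron chelators seems prudent, but can cost about half the otherwise recoverable activity at three weeks and four-fifths at four. For holds of up to 14 days, either version preserves metabolism similarly.

2. **Culture the slices overnight, then read a baseline.** The rest lets them recover from cutting, and each donor needs its own reference.

3. **Assign 4 mm punches from each slice at random.** This keeps regional differences from biasing conditions. When starting a project, include a comparison group with fresh 100 µM deferoxamine and 20 µM LK 614, because step 1 has a small evidence base.

4. **Hold at 4 °C in 500 µL with 1% penicillin/streptomycin, without solution changes.** The antibiotics limit contamination. Keep comparison groups for the entire planned period, since a two-week check comes too early to separate them.

5. **Warm for three hours at 37 °C in the storage solution.** What matters is recovery, and some harm may develop during warming. Removing chelators beforehand is an untested remedy that would need its own group.

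6. **Run Alamar Blue on triplicate punches for two hours in warm, phenol-red-free DMEM/F-12.** Never substitute the live/dead kit. It mainly reports membrane integrity and can score both formulations alike despite a severalfold metabolic gap.

7. **Record 100 × (stored signal − blank) / (baseline signal − blank) per donor.** Base the project's formulation on this value, because it reflects usable function. About half is a realistic chelator-free result at four weeks, so book assays within two weeks when possible.

Revalidate this entry for thinner slices or diseased lungs. Do not apply it to hepatocytes or vessels, which benefit from chelators.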